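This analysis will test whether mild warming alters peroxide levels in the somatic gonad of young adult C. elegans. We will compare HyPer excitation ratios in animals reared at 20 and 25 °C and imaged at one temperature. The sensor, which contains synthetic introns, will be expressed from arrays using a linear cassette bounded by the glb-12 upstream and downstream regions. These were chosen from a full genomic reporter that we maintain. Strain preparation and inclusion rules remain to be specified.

Usable ratios arise only in cells that inherit an array and transcribe its sensor. In the somatic gonad, expression from glb-12 flanks also requires the gene's native introns. Our cassette lacks them, and its synthetic introns will not compensate, so selecting on a marker alone could leave us analyzing autofluorescence.

We will therefore co-inject three purified genomic PCR fragments, each at 2–6 ng/µL, containing the first intron, the second and third together, and the fourth. The mix will also contain the unchanged cassette at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL. The peroxide-insensitive pH control will receive identical fragments.

Because the size of their effect is unknown, validation will precede measurement. At least ten animals from several lines will be compared with the genomic reporter and with lines injected without fragments.

To allow for mosaicism, animals will be included only if the somatic gonad is clearly fluorescent, judged blind to temperature. We will compare background-corrected ratios between temperatures within each line and report exclusions for each group.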